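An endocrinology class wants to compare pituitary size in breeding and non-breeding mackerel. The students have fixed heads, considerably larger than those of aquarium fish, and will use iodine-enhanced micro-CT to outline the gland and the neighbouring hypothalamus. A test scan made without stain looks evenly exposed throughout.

**1. Does the clean test scan mean that the heads are ready for staining?**

No. The lenses become intensely absorbing once they take up iodine. They then harden the beam, producing streaks and dark bands that may obscure nearby boundaries. Air and water standards cannot correct an error confined to one area.

**2. What should the students do beforehand?**

They should take out both lenses. With the tissue kept wet, they make a short cut where cornea joins sclera, divide the suspensory ligament and accommodatory muscle, and raise the lens without dragging the eye. Each eye cup stays, sparing the optic nerve and brain. Support for this is preliminary, so they should examine their own stained images around the orbits.

**3. Must they open the skull too?**

In small fish this is unnecessary, because regularly replaced stain reaches the brain in days. Larger heads like these need a penetration trial. They should stir one, unopened, in aqueous 1% iodine and 2% potassium iodide (w/v), scanning at every solution change until the slowest target is sharply defined and its spread of grey values has passed its peak.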